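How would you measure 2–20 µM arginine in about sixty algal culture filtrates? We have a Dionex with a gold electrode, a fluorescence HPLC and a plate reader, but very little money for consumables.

I'd use the fluorescence HPLC with OPA derivatization and a C18 column. It has ample sensitivity, tolerates salty media and costs very little per sample.

Dissolve 10 mg OPA in 0.2 mL methanol, then add 1.8 mL of 0.4 M borate at pH 10.2 and 20 µL 3-mercaptopropionic acid. Mix 100 µL sample with 50 µL reagent and inject 10 µL after exactly two minutes, ideally by autosampler, since the derivatives decay. Detect at 340 nm excitation and 450 nm emission. Start with 20 mM phosphate at pH 7.2 and a 10 to 60% methanol gradient over 20 minutes, checking that arginine separates from its neighbors, especially alanine.

Run 0.5 to 25 µM standards in fresh medium, with 10 µM norvaline in everything as an internal standard. Include blanks and a check standard every ten injections, and freeze the filtrates until needed. Try a few spiked samples first, because marine media can precipitate at this pH. If they do, dilute fivefold. Allow two or three days for the set.

The Dionex avoids derivatization, but I'd choose it only if you already own an AminoPac column and the medium is low in salt, because arginine elutes near the void. If you do, use polypropylene vials and check a water blank, since unwashed glass can add a peak there that inflates low arginine readings. I'd skip the plate reader, as Sakaguchi assays struggle at 2 µM and kits are expensive.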